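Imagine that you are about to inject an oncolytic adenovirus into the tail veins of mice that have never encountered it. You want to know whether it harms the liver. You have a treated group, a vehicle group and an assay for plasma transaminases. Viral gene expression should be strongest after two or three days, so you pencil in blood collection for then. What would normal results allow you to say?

You could say that the enzymes were normal that day, and little more. With some of these vectors, they climb at about 12 hours and can come down before expression peaks. You would have arrived after the event. Part of that early rise most likely comes from the incoming capsids killing the liver's resident macrophages.

Should you simply bleed earlier, then? No, because with other vectors and mouse strains, viral gene expression in the liver causes injury at two to three days. Late injury can even be severe enough to require euthanasia.

So take blood from everyone, controls included, at about 12 hours and again at 48–72 hours, and compare ALT and AST with vehicle each time. One laboratory's late results do not always match another's, which is why you begin with a small cohort using your own vector, dose and strain, with humane endpoints already set. Remember, too, that human adenoviruses replicate poorly in mice, so normal late enzymes cannot establish safety in patients.

Go back to that schedule and write in both bleeds.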